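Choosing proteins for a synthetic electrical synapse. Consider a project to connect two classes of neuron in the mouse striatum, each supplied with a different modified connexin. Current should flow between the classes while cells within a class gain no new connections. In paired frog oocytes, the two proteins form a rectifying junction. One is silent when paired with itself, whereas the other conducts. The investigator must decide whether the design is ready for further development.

Selectivity is measured in a particular host and does not always transfer to another. An engineered connexin may form homotypic junctions, meaning junctions with itself, in oocytes while producing none that can be detected in mammalian cells or animals. Automatic rejection at the oocyte stage can therefore waste a workable design. The phenomenon is known from a single variant, and neither its frequency nor its mechanism is established.

The oocyte result calls for a mammalian assay. Both homotypic combinations and the mixed combination are examined by dual patch clamp in cells deficient in Cx43 and Cx45, with membrane expression confirmed. Cells are held at −45 mV, and one is stepped from −160 to +70 mV. Junctional current at the greatest voltage difference is compared with that of untransfected pairs.

The design advances when the mixed combination conducts and both homotypic combinations remain at background, within limits tight enough for the striatal experiment. Homotypic current in these cells is grounds for redesign. Final verification uses mice expressing the same variant in both neuronal classes, which should resemble untreated animals.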